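Yeast repair reporters are meant to count cells that mend a DNA break by a particular route, rebuilding a nutritional gene. Yet some mutants make the correct repair and, for unknown reasons, still fail to grow on selective plates. Scoring a later consequence undercounts an event whenever the two come apart.

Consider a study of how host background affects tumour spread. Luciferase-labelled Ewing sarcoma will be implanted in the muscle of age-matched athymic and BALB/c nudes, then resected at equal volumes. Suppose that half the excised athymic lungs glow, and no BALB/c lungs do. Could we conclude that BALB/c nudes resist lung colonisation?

Colonisation corresponds to repair, and a visible glow to growth on the plate. The mechanisms need not match, but both scores require a further step, here enlargement of the deposit. A host that merely keeps lesions small would appear resistant.

The conclusion is therefore unsupported. BALB/c nudes can have uniformly dark lungs with about 60% histological incidence, not evidently different from athymic nudes. Slower growth is the probable explanation. Because reports are mixed, check both strains directly. Fix every lung, examine evenly spaced stained sections, and record incidence, number of foci and lesion size separately. Cut deeper into negative blocks, and base both the sample size and the strain comparison on histology.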